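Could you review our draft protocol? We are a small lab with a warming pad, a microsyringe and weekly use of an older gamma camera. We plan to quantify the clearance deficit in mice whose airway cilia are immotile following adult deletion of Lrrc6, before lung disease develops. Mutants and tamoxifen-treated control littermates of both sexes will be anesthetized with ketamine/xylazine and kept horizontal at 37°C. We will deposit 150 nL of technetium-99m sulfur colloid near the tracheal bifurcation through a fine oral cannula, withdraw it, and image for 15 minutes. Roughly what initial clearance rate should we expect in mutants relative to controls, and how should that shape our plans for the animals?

Immotile cilia should abolish ciliary transport, which tempts me to predict almost no clearance. But the camera records any departure of tracer from the deposition site, so that prediction holds only if nothing else can move a freshly deposited liquid.

Sulfur colloid is not appreciably absorbed, and technetium decay is about 3% over 15 minutes in both groups. Cough should be negligible under anesthesia, and horizontal positioning limits drainage. The mice are still breathing, however.

Although 150 nL sounds tiny, spread along 2 mm of an airway 1 mm wide it makes a film about 25 µm deep, several times the height of the cilia. Taking airflow as roughly 1 mL/s, I get a wall shear near 0.2 Pa, enough to move a watery film at a couple of millimeters per second. Most of that motion reverses with each breath, but the airways narrow on expiration and the two phases have different flow profiles. A net outward bias of just a few percent would give millimeters per minute, comparable to ciliary transport. Before disease develops, there is also no thick, adherent mucus to hold the droplet back.

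I am guessing at that bias, and thinning or mixing with mucus would slow the film. Still, the first 15 minutes are when the deposit should be most mobile, so mutants could clear it much as controls do despite completely immotile cilia, though results on this differ between labs. Sizing the study for a near-total deficit could then waste the cohort, and with weekly camera access, the remaining mutants would be drifting toward lung disease while the method was revised.

I would plan for substantial initial clearance in mutants, of the same order as controls and possibly indistinguishable, though I can't justify a precise ratio. Before inducing the main cohort, I would pilot a few mice per genotype, imaging longer to see whether later retention separates them, and let those curves set the endpoint and animal numbers.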